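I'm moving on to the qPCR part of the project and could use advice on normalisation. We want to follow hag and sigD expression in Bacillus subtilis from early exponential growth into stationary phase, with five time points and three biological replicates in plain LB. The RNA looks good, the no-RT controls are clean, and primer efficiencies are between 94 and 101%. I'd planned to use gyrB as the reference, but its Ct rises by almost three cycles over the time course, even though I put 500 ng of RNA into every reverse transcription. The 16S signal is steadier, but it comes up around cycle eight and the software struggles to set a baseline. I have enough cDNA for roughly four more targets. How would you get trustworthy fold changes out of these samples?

I'd normalise to the geometric mean of two or three validated references. Your gyrB drift is probably real, since growth-related transcripts fall as cells enter stationary phase, and using it would inflate late expression up to eightfold.

1. Spend three of your four targets on candidates from different pathways, such as rpoB, sigA and recA, and keep the rest for repeats. None is guaranteed stable, so screen early, middle and late samples first.
2. Rerun 16S on cDNA diluted a further 1:1,000. That should bring it to about cycle 18 and fix the baseline while using almost no sample.
3. Compare the candidates across all fifteen samples with geNorm or NormFinder, aiming for a geNorm M below about 0.5. Plot raw Cts too, because genes that fall together can score as stable.
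4. Calculate efficiency-corrected fold changes against the first time point, and do the statistics on log2 values, accounting for repeated sampling of each culture.

If every candidate drifts by more than about a cycle, normalise to your 500 ng input, with diluted 16S as a check on reverse transcription. Report that as expression per unit of total RNA, since RNA per cell falls as growth slows.

Keep all samples for each gene on one plate, so run differences can't masquerade as a trend.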